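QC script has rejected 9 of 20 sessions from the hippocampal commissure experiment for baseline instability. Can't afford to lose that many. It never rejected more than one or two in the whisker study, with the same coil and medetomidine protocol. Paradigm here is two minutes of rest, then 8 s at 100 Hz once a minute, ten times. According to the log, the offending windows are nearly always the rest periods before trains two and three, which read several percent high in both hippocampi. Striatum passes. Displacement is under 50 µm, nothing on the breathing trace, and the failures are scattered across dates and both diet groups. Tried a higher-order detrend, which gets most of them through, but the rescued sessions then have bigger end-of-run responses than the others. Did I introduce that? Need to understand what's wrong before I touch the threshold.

Most likely train one triggers an afterdischarge, and QC is catching the prolonged vascular response. That fits the timing, the bilateral hippocampal rise with quiet striatum, and about half the sessions failing.

You probably didn't introduce the bigger late responses, which tend to follow an afterdischarge anyway. Still, a polynomial fitted to an early hump bends the far end too. Recompute them without detrending, as percent change from the preceding 12 s, averaging trains five to ten. If the difference survives, it's probably a real aftereffect.

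Keep the threshold as a flag and drop the extra detrend. Classify all twenty raw traces blind by whether the first hippocampal response recovers promptly, since milder events may have passed. Compare diets within each class, because an uneven mix can mimic a diet effect. Also report incidence by diet and the pooled comparison. Confirm with hippocampal LFP in a few rats under medetomidine. In future experiments, lower the current or shorten the trains until afterdischarges stop.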